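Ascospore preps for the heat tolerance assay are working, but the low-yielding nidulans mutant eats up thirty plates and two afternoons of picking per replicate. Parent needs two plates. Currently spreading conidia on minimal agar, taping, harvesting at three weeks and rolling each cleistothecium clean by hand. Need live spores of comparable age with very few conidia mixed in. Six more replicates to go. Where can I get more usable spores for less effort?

Your biggest saving is probably in getting the mutant to fruit better, and I'd test the tape first. Sealing favours the start of sexual development, but three weeks of restricted air may limit maturation in a weak strain. Compare continuous taping, removing it after two or three days and never taping, on both 25 and 40 to 45 mL pours in 9 cm dishes, in a dark, humid, ventilated box at 37 °C. Use about 100,000 conidia per plate and three plates per condition. Deep, never-taped plates suit hmbB deletion strains, probably by restricting oxygen only moderately, and their full-sized cleistothecia form at the colony edge. Yours may differ, but point inoculate a few such plates and look there. Add a set with 2% glucose and extra supplements for any auxotrophies, since fruiting needs more than growth does. Judge by viable ascospores per plate, as cleistothecia can be empty and a later harvest can give more spores but fewer live ones.

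Meanwhile, try replacing the rolling with a bulk harvest. Wash off loose conidia with 0.05% Tween 80, scrape the cleistothecia onto a 70 µm cell strainer (40 µm if they're small) and rinse thoroughly. Resuspend, vortex briefly, let them settle and pour off the cloudy liquid, repeating until the washes are nearly free of conidia. Only then crush them with a pestle and filter through Miracloth. Do the cleaning while they're intact, because free ascospores and conidia are too similar in size to sieve apart.

Check purity in a haemocytometer, where the red, lens-shaped ascospores are easy to recognise, and compare one bulk prep's heat survival with a hand-rolled one. Avoid killing conidia with heat or bleach, which could alter the tolerance you're measuring. If too many remain, pick without rolling and wash the pooled cleistothecia.

You may also need fewer spores. Heating 50 µL at 100,000 viable spores per mL in PCR tubes takes only 5,000 per time point, enough to measure down to about 1% survival.

Keep harvest age fixed and treat the parent identically. Growth conditions can change heat tolerance, so analyse earlier replicates separately if you switch. If you must pool them, keep your culture conditions and change only the harvest.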